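How far does a reputation travel? A program that predicts membrane-spanning helices may excel across proteins generally, yet miscount half of one family, probably because related sequences keep triggering the same weakness. Its benchmark promises too much.

Likewise, the transporter ABCA1 is known for exporting much of a macrophage's cholesterol into human serum. With mouse serum it contributes little, perhaps for lack of suitable acceptors. Both reputations depend on where they were made.

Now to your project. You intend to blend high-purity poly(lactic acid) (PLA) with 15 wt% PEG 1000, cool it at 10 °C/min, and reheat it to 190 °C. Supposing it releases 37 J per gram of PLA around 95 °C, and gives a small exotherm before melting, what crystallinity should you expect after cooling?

You will want to read those signs by rules learned elsewhere, which pulls your forecast toward their home ground. Neat PLA is your general benchmark, or your human serum. It suggests α′ crystals, at 81 J/g, and hence about 46%.

Expect about 35%. It is a particular fact about PEG that it brings α formation below 100 °C, so your divisor is 106 J/g. The exotherm can come from up to ten percentage points of α′ growing gradually on reheating, with no peak to announce it. Please give each scan its own assignment, α for cooling and α′ for subsequent gains, and check with diffraction after cooling and during reheating.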